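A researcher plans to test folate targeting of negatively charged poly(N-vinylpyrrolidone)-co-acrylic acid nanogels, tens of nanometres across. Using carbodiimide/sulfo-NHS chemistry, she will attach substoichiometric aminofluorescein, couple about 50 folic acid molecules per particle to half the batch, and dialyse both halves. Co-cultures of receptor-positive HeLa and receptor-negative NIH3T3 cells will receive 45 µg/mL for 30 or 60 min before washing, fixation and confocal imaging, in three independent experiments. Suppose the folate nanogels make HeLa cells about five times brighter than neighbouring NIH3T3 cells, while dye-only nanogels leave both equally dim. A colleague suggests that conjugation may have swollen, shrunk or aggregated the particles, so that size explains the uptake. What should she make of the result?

Your colleague's suggestion is reasonable in principle, because size affects endocytosis and carbodiimide chemistry can alter a gel's charge and swelling. But consider what it would have to explain. Both halves carry the same dye, so only the folate step could create the difference. Fifty folates add about 22 kDa to a particle probably weighing a megadalton or more, roughly a few percent at most. Each also brings a free carboxyl group, so the particles should stay negatively charged and mutually repulsive. Modest swelling or shrinkage is possible, but extensive aggregation is unlikely.

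More tellingly, the two cell types share a dish and meet exactly the same particles. Aggregates settling out, or a generally more ingestible size, would tend to brighten both. To mimic this result, the size change would have to favour HeLa fivefold over NIH3T3, even though the two handle the dye-only particles equally. Cell lines can differ in size preference, but such a sharp switch, coinciding with receptor expression, is a much poorer explanation than folate binding.

She should read the result as good evidence of folate-receptor targeting. Light scattering on both preparations in medium would answer the size question cheaply, and suppression of the HeLa signal by excess free folic acid would confirm the receptor's role directly. I would expect similar sizes and strong competition. The fivefold figure should be reported as relative cell-associated fluorescence, with confocal sections used to establish how much is inside the cells.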